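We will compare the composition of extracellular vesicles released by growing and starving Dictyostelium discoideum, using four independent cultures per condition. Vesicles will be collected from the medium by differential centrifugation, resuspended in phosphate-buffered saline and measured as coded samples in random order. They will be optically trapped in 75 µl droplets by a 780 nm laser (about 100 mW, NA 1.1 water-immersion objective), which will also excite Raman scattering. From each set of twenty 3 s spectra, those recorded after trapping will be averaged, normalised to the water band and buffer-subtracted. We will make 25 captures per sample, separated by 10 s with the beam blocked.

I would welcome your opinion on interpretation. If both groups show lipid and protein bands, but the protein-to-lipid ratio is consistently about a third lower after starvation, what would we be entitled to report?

Differential centrifugation can carry over free protein and DNA, so could these be mistaken for vesicle contents? Individual proteins are too small to trap stably, and dissolved material would need roughly milligram-per-millilitre concentrations to contribute appreciably, which is unlikely after resuspension in buffer. Larger aggregates could be trapped, but would stand out as captures lacking lipid bands. Coded, randomised measurements across four independent cultures also guard against drift and selection.

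You can report that trappable vesicles from starving cells have a Raman protein-to-lipid ratio about a third lower than those from growing cells, indicating a shift towards relatively lipid-rich composition. Give the confidence interval using cultures as replicates (n = 4 per condition).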